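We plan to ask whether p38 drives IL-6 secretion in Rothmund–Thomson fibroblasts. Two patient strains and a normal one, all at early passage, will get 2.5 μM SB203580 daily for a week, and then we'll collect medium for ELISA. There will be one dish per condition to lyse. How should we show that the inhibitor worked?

You need one test to mean the same thing in cells of different backgrounds. The further a marker lies from the blocked enzyme, the more opportunity other enzymes have to maintain it, and their contribution needn't be equal in every strain.

The customary marker here, phospho-HSP27 (Ser82), is two steps away: p38 activates MK2, which phosphorylates a site that other kinases can also reach. If that band stayed strong, you would underestimate inhibition and might throw out perfectly good ELISA samples.

In Rothmund–Thomson fibroblasts it can indeed remain undiminished with p38 blocked, even while it falls in normal cells. The evidence is limited and the reason unknown, but it is enough to make me test p38's direct substrate instead.

Lyse vehicle and drug dishes of all three strains while they are still cycling, and blot for total MK2. Resolve 45–50 kDa well, with a loading control that runs elsewhere. Each vehicle lane needs to show a doublet, whose upper member is activated MK2. Accept a strain's medium as coming from inhibited cells when the drug removes that upper band and leaves the lower one.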